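Genotyping founder mice is meant to ensure that a colony carries only the defect you want. But in one model of slow retinal degeneration, the usual panel can miss a second mutation. Offspring with two copies degenerate quickly, and the intended mutation gets blamed for all the damage.

Even a known passenger can cause trouble. In worms, a double dose of a light-activation transgene sometimes damages egg-laying neurons, for reasons unknown. Matched controls may not correct for this if your mutant is more easily damaged. In each case, something else in the stock can enlarge the apparent effect of your gene.

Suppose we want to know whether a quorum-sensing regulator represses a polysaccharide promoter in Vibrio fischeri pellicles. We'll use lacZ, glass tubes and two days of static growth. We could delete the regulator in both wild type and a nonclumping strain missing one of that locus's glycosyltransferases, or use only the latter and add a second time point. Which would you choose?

Notice that in the second option, a passenger mutation accompanies every measurement, so any interaction is invisible. The regulator deletion is our intended mouse mutation. The missing glycosyltransferase is our worm transgene, installed to make the assay work. Together they could persuade us of repression that pellicles barely experience.

And for one regulator in this organism, that happens: its loss roughly doubles promoter activity in the matrix mutant, yet does almost nothing in intact cells. The mechanism is unsettled. So choose the first option. Assay the four strains side by side, homogenize each whole culture, and check that aliquots agree. Report both fold and absolute changes, and take your answer about normal pellicles from the two strains that can make matrix.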